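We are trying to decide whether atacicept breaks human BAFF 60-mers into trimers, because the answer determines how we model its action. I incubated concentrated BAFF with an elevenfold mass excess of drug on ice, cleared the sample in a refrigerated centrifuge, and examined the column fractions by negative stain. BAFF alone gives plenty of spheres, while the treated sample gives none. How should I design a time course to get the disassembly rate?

First find the BAFF, because missing spheres do not establish disassembly. Chilling drops nearly all the atacicept-bound 60-mer out of solution, so your time course could simply track losses into the pellet.

Repeat the incubation, retain the sediment and let it dissolve in buffer at room temperature. Size-fractionate it at that temperature too, and never ice the fractions. Image the early peak beside untreated BAFF. Expect coated particles roughly 340 Å wide, against 220 Å for bare ones. If those account for the missing BAFF, your model should retain the intact cage.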